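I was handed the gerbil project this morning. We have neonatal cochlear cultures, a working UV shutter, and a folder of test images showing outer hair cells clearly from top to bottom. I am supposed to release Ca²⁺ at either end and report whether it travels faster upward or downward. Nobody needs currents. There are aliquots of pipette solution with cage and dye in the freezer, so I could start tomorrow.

Those aliquots can stay frozen. The cage chelates Ca²⁺, and a pipette would keep replenishing it, probably soaking up signals heading that way. I could get severalfold slower spread and a direction preference of my own making. That is too much to pay for known concentrations. I will incubate with NP-EGTA AM and Fluo-4 AM, 20 µM each for 40 minutes at 37°C, rinse, and flash unpatched cells. Then I will fit distance against half-rise time, comparing similarly sized responses within each batch.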